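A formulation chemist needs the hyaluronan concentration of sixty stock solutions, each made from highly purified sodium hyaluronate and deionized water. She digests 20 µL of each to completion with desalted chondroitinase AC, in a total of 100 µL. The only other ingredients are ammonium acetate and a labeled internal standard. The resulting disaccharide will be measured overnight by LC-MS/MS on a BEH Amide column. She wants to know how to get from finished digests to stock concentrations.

The ingredient list contains no source of calcium, and that decides the workup. When a digest does contain calcium, the ion survives heating, crosses an ultrafilter and reaches the column. It is the suspected, though unproven, cause of rapid separation loss on BEH Amide, which is why such digests are brought to 2.5 mM EDTA after incubation.

The calcium in a digest equals the buffer's contribution plus specimen calcium × specimen volume / digest volume. Here both terms are effectively zero. EDTA would have no calcium to bind, so the usual procedure applies, and each step follows from how the signal arises.

1. Complete digestion releases disaccharide in proportion to the hyaluronan present. Digest 20 µL portions of known hyaluronate solutions and water blanks alongside the stocks, so that all share the same yield and dilution.
2. The enzyme is no longer needed afterward. Denature it in sealed wells for 10 minutes at 95 °C, and pellet debris at roughly 3,400 × g for 5 minutes.
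3. Residual protein is much larger than the analyte. Remove it with a second spin through 30 kDa regenerated cellulose, which avoids the PEG-like background that polyethersulfone or polypropylene plates may introduce.
4. Water is the strong solvent in HILIC. Add one volume of acetonitrile to the filtrate in glass inserts, and inject onto an equilibrated column.
5. Analyte and internal standard undergo similar losses and ionization, so their area ratio R follows R = a × C + b within the linear range. Fit a and b using the calibrators' concentrations before digestion.
6. Invert the line to obtain C = (R − b) / a. No further correction is needed for the digest dilution, because the calibrators underwent it too.

Reinject a control at intervals to confirm steady retention and response, and report the concentrations as calculated.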